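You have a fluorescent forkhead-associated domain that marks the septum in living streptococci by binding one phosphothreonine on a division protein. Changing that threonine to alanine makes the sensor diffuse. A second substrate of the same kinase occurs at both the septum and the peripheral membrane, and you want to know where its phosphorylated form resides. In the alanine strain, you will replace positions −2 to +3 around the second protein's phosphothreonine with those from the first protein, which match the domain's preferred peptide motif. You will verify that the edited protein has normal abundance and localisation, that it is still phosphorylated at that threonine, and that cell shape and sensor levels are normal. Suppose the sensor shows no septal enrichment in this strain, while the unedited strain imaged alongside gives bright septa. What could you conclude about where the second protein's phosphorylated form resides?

The bright septa in the unedited strain show that the sensor and microscope work, and normal sensor levels and cell shape make a general disturbance unlikely. The edited protein is also present, correctly placed and phosphorylated. With the original binding site removed, it is tempting to read the remaining fluorescence as a map of this second phosphoprotein.

That reading requires the sensor to bind it in the cell, which none of my checks establishes. Forkhead-associated domains recognise phosphothreonine and nearby residues, especially at +3, so the graft is a sensible attempt. Yet a preferred peptide motif need not be sufficient in an intact protein. The first protein may supply additional contacts, or the transplanted segment may lie against a neighbouring domain or the membrane. Making the site attractive to my sensor could also attract a native partner of that motif, which would cover it. Access by the kinase does not guarantee lasting access by the sensor.

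Even with binding, the amount matters. A detectable phosphorylation signal could represent a small fraction of the protein, too little to stand out against free sensor. An entirely septal phosphorylated pool could then give no septal enrichment. So could a pool spread around the membrane, and those are the alternatives I wanted to distinguish. The control strain cannot separate them, because its signal comes from a different protein at its own abundance and affinity.

Would a peripheral rim help? If it vanished when I changed the grafted threonine to alanine, it would be positive evidence of binding there. I would still be cautious, since a bound sensor can shield phosphate from phosphatases and let it travel farther than usual. In any case, absence of septal enrichment does not supply that evidence.

I could conclude nothing firm about where the phosphorylated form resides, including whether it is absent from the septum, and I am confident of that limit. Before interpreting the images, I would test whether the sensor binds the full-length edited protein in cells, using its threonine-to-alanine version as the negative control.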